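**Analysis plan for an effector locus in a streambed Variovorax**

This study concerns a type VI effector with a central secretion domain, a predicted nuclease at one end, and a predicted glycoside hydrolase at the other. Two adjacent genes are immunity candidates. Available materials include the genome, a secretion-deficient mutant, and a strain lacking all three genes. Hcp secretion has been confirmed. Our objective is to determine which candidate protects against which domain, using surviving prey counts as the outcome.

Mapping will use both kin and a second species. Kin may survive a functional, delivered domain despite lacking its immunity gene, so self-competition could conceal an entire pair. Evidence for this is limited, and its frequency is unknown.

1. We will express each domain in laboratory E. coli, adding a periplasmic signal peptide to the hydrolase and using the secretion domain as a control. Toxicity will establish susceptibility only.

2. We will identify other effectors by comparing wild-type and secretion-deficient secretomes, since these could kill foreign prey and mask protection.

3. We will delete those effectors and the study effector, preserving structural and immunity genes. The resulting attacker must secrete Hcp and kill no more than the secretion-deficient mutant. Residual killing will prompt another search. If deletions impair secretion, we will substitute catalytic inactivation.

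4. Attackers will receive empty vector, full effector, or either single-toxin truncation retaining the entire secretion domain. A secretion-deficient control will be included. Each protein must be secreted, and the full effector must restore killing.

5. E. coli and locus-deleted kin will each receive empty vector, the first candidate, the second, or both.

6. All combinations will compete on agar, initially for four hours at four attackers per prey cell. Conditions will be adjusted until the full effector clearly separates from empty vector.

7. Within each species and prey version, killing will be calculated as mean log10 recovery with the empty-vector attacker minus mean log10 recovery with the test attacker.

A pair will be assigned when one candidate, but not the other, prevents killing by a truncation. Prey sensitive to both domains should require both candidates against the full effector. Killing confined to E. coli will be reported as prey-dependent activity, without inferring a mechanism. A truncation that kills neither species will be tested with other prey or conditions before being called inactive.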